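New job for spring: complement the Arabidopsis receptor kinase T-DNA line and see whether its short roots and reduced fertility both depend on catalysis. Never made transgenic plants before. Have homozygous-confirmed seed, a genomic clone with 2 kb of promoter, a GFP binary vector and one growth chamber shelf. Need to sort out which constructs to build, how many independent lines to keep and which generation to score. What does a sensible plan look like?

Build two matched genomic constructs under the native promoter, wild type and kinase-dead, each with C-terminal GFP and the stop codon removed. I'd change the ATP-binding lysine to glutamate and, if space allows, add a catalytic aspartate to asparagine mutant, since some lysine mutants retain activity. Assay the recombinant kinase domains while you clone, diluting wild type to check you could detect under 10% of its activity, and use the aspartate mutant if the lysine one leaks. Include empty vector, and make an untagged wild type as a backup, because tags impair some receptor kinases. Check first that your selection marker differs from the T-DNA line's.

Transform by floral dip, using Agrobacterium GV3101 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Dip 10 to 15 plants per construct, and repeat a week later. Use homozygotes if they set reasonable seed. Otherwise, dip heterozygotes and genotype the progeny with primers that distinguish the native locus from your transgene.

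Select about 20 T1 plants per construct, each an independent line. In T2, keep six to eight that segregate 3:1 for resistance, remembering that a gametophytic defect can skew this ratio. Take three per construct to homozygous T3, choosing them for comparable protein levels and membrane localization, not for rescue. Treat T1 fertility and T2 roots as previews, and score properly in T3. Allow nine to twelve months including cloning, and save shelf space by selecting on plates and staggering batches.

Measure roots at seven days on vertical half-strength MS plates without selection, using 20 to 30 seedlings per line. For fertility, count seeds in five to ten main-stem siliques on about eight plants per line, skipping the first few siliques. Always include wild type and the untransformed mutant, with seed bulked alongside your lines, and treat independent lines as your replicates.

If wild type rescues a trait and well-expressed dead protein doesn't, that trait probably needs catalysis. If both rescue, claim independence only with an allele you've confirmed is inactive. That holds even if the mutant fails on the other trait, since roots and fertility could need different amounts of activity. If neither construct rescues, try the untagged construct, then a longer promoter, and check a second allele in case the T-DNA line carries another mutation.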